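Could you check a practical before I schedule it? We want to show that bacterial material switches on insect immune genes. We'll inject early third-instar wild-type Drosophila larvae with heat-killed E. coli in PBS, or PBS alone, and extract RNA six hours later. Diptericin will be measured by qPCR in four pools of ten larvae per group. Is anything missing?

Wounding alone can raise immune transcripts, but the PBS group lets you allow for that.

I did pause at the use of an inoculum that cannot renew itself, since such material can fail when its influence has to last. In Anopheles gambiae, injecting larvae with killed E. coli leaves the adults essentially unprotected, although live cells protect. The stimulus probably needs to remain through metamorphosis.

Your larvae, though, are harvested within hours, in the stage at which you inject them. Peptidoglycan survives heating, and its rapid activation of the Imd pathway, which induces Diptericin, is textbook fly immunology. Nothing has to survive pupation for you to see it. Go ahead with the heat-killed bacteria and the six-hour harvest.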